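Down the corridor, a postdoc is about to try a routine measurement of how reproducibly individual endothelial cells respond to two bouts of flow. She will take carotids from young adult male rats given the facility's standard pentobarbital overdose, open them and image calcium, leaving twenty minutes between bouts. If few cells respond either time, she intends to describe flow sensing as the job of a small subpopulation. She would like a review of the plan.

Most people would first add acetylcholine, see nearly the whole field respond, and accept the sparse flow signal as real biology. That check cannot support her interpretation. Carotids from rats killed with Pentoject, one brand of pentobarbital, have almost no endothelial calcium response to flow, yet around nine-tenths of their cells still react to acetylcholine. An applied agonist reports only on its receptor and the machinery downstream. Her small subpopulation could therefore be the remnant of a suppressed response, and the washes in her protocol would not restore the rest.

The weak point in the plan is the phrase "standard pentobarbital overdose". At the same intraperitoneal dose of 200 mg/kg, Euthatal preserves the response that Pentoject suppresses, so her conclusion would depend on which bottle the facility stocks. Euthatal given that way is acceptable, but CO₂ leaves a normal response without any dependence on brand.

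I recommend that she keep the two bouts and the twenty-minute interval, rule out Pentoject, and book her rats for approved CO₂ overdose.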